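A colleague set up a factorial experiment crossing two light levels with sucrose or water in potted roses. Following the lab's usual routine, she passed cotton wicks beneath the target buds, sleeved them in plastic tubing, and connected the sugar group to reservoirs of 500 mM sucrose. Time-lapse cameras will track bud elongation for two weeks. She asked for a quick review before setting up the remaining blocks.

The delivery route should change. Sleeving does not reliably stop sugar at 300 mM or more from crystallizing along cotton, so underfeeding could pass for a lack of response. Retain 500 mM, but restart both groups using the leaf at the target node. Strip it to its two lowest leaflets and plunge the freshly cut central stalk, the rachis, into a supported 1.5 mL tube of solution. Keep it submerged, and recut by 0.5 cm after a week. Second-week uptake remains unconfirmed, so compare tube weights with an evaporation blank.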